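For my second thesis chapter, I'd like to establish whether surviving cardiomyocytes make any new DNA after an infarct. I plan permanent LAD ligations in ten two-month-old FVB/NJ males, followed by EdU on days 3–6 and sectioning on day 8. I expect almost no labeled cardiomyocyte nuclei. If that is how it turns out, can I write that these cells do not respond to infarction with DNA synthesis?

Most people would start as I have, by injecting soon after the injury. But that schedule cannot support my sentence. EdU records only the DNA made shortly after a dose, and in young adult FVB/NJ males with a permanent ligation, cardiomyocyte labeling is highest around days 12–15. It drops by about half on days 16–19 and has almost disappeared at a month. Why it comes so late is unknown, but my hearts would be on slides before it arrived.

The size of the response makes this worse. Four injections at the peak label about 5 in 1,000 cardiomyocyte nuclei in the border zone and 20 in 1,000 in the infarct zone. The first week yields roughly a tenth of that or less. I could easily count a thousand border zone nuclei, find nothing, and dismiss a response that was still to come. Bright interstitial nuclei would reassure me about delivery and staining, but would tell me nothing about whether I had chosen the right days.

Here is what the chapter needs.

1. I'll ligate as planned, counting surgery as day 0.
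2. I'll give each mouse 200 µg EdU intraperitoneally once a day on days 12, 13, 14 and 15. This is the change that matters most.
3. I'll collect the hearts on day 17.
4. I'll detect EdU alongside a Tnnt2 intronic RNAscope probe, so that interstitial nuclei stay out of my cardiomyocyte counts.
5. For each heart, I'll divide labeled cardiomyocyte nuclei by all cardiomyocyte nuclei counted, keeping the border and infarct zones apart.
6. I'll describe the result as DNA synthesis during the peak, since four days cover only part of the response and EdU does not prove division.

I'm moving all ten mice to the later schedule and planning the chapter around measuring a small response.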